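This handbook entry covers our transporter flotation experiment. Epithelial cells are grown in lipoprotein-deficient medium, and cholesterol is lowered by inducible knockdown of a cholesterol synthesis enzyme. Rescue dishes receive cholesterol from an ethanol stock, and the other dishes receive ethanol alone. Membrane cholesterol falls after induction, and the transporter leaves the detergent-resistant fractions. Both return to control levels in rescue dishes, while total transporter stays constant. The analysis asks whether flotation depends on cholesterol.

1. Confirm how cholesterol was lowered. Cyclodextrin can also extract phosphatidylcholine and sphingolipids, making rescue ambiguous, although reports vary and anyone using it should check those lipids. These dishes never receive it, so the usual analysis applies.
2. Compare cholesterol per milligram of protein across independent repeats to verify depletion and restoration.
3. Divide buoyant transporter signal by its signal across all fractions, so that differences in input do not mimic movement.
4. Report that the results support cholesterol-dependent flotation, because reducing synthesis displaced the transporter and restoring cholesterol returned it.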